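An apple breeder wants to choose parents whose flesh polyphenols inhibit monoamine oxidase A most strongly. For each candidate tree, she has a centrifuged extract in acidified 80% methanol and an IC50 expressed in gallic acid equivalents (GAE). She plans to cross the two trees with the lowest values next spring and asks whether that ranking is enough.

Such extracts can retain thaumatin-like protein, which as an isolated fraction inhibits this enzyme. At the crude IC50, protein concentration equals that IC50 times the molar protein-to-GAE ratio. Dividing by the protein's IC50 gives its share of activity, assuming additivity. A protein-rich tree could therefore win without better polyphenols.

Cultivar differences are untested and additivity may fail, so measure directly. Check each extract for a Coomassie band near 33 kDa, remove protein by gel filtration, and collect the late-eluting polyphenols. Confirm the band's absence, remeasure GAE, and rank parents by reassaying those pools.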